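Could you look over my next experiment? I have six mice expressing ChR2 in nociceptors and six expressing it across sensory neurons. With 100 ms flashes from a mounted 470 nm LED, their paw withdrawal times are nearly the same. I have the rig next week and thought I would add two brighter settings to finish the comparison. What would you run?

Add a slow ramp, because flashes synchronize afferents and can hide differences however bright you make them. Raise intensity linearly over 15 s, stopping at withdrawal. Pilot one shared slope that makes the quicker line respond around 1–2 s. Give every mouse at least seven ramps, counterbalanced with your flashes and at least two minutes apart. Compare both per-mouse median latency and per-mouse SD/mean, since one line may be much less consistent. Keep nonresponses as censored observations. The evidence is thin, so let your pilot indicate whether these lines diverge.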